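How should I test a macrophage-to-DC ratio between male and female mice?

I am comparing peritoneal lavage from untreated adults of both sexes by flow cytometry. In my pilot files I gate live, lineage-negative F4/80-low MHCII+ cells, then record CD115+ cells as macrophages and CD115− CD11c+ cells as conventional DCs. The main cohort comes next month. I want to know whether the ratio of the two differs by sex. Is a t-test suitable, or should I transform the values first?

Most people would log-transform those ratios and run Welch's t-test. The test is reasonable, but your gates bias its input. CD115+ CD11c+ cells here include apparent DCs, so you are moving cells from the denominator into the numerator. If that share varies by sex, it could create or hide a difference.

Add intracellular RELMα for the main cohort, since neither CD64 nor CD206 resolves the mixture. Stain surface markers cold, then fix, permeabilize and stain RELMα, setting the threshold with an identically processed fluorescence-minus-one control.

Let M be the CD115+ CD11c− count, C the CD115− CD11c+ count, D the double-positive count and p its RELMα+ fraction. Calculate (M + pD) / (C + (1 − p)D), measuring p in every mouse, and test the logs. Your pilot only bounds each ratio between M/(C + D) and (M + D)/C.

This assignment comes from small steady-state experiments and does not guarantee purity. Check in both sexes that CD115− DCs lack RELMα, and treat Ly6C+ RELMα− double positives as probably monocyte-derived.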